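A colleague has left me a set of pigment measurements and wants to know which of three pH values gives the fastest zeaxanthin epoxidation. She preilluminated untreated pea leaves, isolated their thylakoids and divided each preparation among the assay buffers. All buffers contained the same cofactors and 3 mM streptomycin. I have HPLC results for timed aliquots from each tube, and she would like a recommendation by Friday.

The streptomycin deserves a moment's thought. In leaves, it can hold back epoxidation even when Fv/Fm looks like the control's, apparently indirectly and perhaps because photosystem II repair is blocked. These leaves, however, went through their light treatment without it. The drug met only isolated thylakoids, where it is not known to inhibit the epoxidase and there is no ongoing repair cycle to interrupt. I can analyse this as a normal enzyme assay.

For each aliquot, I will turn the amounts of zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) into a de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z). After checking that tubes from one preparation start alike, I will fit the early, roughly straight part of each decline. Then I will compare slopes across pH within each preparation, counting independent preparations as replicates.

I will recommend the pH with the steepest decline and give the uncertainty, or report a tie if the rates cannot be distinguished. The data in hand are enough, and the antibiotic calls for no adjustment.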